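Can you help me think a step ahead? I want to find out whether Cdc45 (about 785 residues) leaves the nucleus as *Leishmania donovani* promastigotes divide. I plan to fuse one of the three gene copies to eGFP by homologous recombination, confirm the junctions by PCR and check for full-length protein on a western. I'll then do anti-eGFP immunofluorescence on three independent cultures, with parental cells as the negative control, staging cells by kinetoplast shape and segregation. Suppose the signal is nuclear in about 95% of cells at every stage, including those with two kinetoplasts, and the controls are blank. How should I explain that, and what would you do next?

My first thought is that Leishmania keeps its nuclear envelope during mitosis, so nothing forces Cdc45 into the cytoplasm. Replication can be restrained by controlling its loading onto chromatin or its association with MCM and GINS, without any export.

I do wonder whether the tagged copy represents the two untagged ones. Parental cells control for antibody background, but they cannot reveal an effect of the tag. To mislead me, eGFP would have to block export almost completely while leaving import intact. Cdc45 is already roughly 87 kDa, too large for efficient passive passage, and transport receptors readily carry a fusion of roughly 114 kDa. Masking a terminal export signal is possible, but nothing here points to it. Expression from the native locus also makes saturation of export unlikely, even if a replaced untranslated region shifts abundance somewhat. A clean full-length band argues against free eGFP, which would in any case spread through the cell.

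I also ask whether staging could miss the relevant moment. Kinetoplast segregation and nuclear division occur close together, so I would note nuclear morphology too. Still, export lasting through G2 or mitosis would leave many late cells with empty nuclei, and 95% positivity in cells with two kinetoplasts excludes that. Only a brief or partial exit could escape notice.

I would explain the result as Cdc45 remaining nuclear throughout the promastigote cycle, with its activity probably regulated within the nucleus. Next I would compare soluble and chromatin-bound Cdc45 across the cycle, using hydroxyurea release with flow cytometry, and detergent pre-extraction with EdU labelling in unsynchronised cells. I would expect chromatin binding to peak in S phase while the total nuclear signal persists. Removing the untagged copies would also establish that the fusion is functional before I relied on it for those mechanistic experiments.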